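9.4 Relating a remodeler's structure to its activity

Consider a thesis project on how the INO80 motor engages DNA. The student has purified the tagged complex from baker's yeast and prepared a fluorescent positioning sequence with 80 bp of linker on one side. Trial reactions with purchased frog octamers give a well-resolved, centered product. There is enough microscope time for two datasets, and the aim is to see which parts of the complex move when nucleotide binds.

The decisive choice is the source of the histones. A remodeler acts on protein as well as DNA, and yeast histones differ from vertebrate ones. Yeast INO80 works nearly fifty times faster on its own histones. On these, ADP/BeFx closes the motor lobes, peels away more DNA and weakens Arp8 module density. Xenopus octamers conceal this response while preserving normal dependence on linker length, so routine controls look healthy.

The student should therefore combine yeast H2A, H2B and H3 with Xenopus H4, which is easier to make and has little effect on rate. Both substrates are then timed on the same DNA at 10°C, using 40 nM enzyme and 10 nM nucleosomes. Fitting y = p + (y0 − p)exp(−kt) gives the rate constant k as the remodeled fraction climbs from y0 to the plateau p. Both datasets, with and without analog, should be spent on the matched substrate.

This behavior is established for one remodeler on artificial positioning DNA. Other enzymes need their own side-by-side measurement.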